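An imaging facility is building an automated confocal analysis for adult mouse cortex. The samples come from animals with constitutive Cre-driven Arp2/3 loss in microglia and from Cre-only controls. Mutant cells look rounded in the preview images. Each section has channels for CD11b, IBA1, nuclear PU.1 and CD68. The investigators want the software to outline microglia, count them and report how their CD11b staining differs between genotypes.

Software records a cell only when its outlining channel exceeds a threshold. Suppose a field contains N microglia, of which a fraction p have detectable CD11b. Outlining on CD11b finds pN cells, and every one is positive by construction.

That approximates N only when p is near one. Reactive morphology seems to guarantee this, but after developmental Arp2/3 loss, activation markers can rise while CD11b falls sharply in a subset. Most cells in a section may then go undetected.

Recovering p therefore requires an independent denominator. Validate IBA1 against nuclear PU.1 in both genotypes and outline on IBA1, or use parenchymal PU.1-positive cells if IBA1 fails. Count these reference cells to estimate N, then calculate for each mouse:

p = CD11b-positive reference cells/all reference cells.

The same uneven loss can produce CD11b-high and CD11b-low populations on a cytometer, both still CD45-low, so rounded cells do not imply a CD45 rise. However, 1 − p does not give the low fraction by flow, because sensitivities differ. With evidence limited to one model, p must be measured in each new line.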